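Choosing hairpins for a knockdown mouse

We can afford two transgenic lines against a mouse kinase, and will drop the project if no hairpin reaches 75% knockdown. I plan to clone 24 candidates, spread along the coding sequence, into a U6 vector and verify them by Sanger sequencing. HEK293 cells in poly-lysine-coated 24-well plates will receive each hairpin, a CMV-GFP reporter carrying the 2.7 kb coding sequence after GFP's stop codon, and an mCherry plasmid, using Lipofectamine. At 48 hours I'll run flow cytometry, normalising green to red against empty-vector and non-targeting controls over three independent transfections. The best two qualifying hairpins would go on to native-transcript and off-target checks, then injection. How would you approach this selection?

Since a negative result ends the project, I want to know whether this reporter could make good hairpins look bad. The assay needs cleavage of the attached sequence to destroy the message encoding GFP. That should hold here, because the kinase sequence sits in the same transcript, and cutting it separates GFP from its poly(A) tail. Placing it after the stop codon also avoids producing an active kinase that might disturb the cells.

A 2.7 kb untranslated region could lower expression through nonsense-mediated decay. The controls correct for a dimmer baseline, but they cannot show that cleavage registers equally well all along the insert. That assumption is untested, and it matters because your candidates are spread across 2.7 kb and only the winners get a second assay.

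Mechanism alone would lead me to expect any cut to work. There is limited experimental evidence, though, that long inserts can make good hairpins look mediocre, especially at sites far from GFP. The reason is unknown, and the trend is too scattered to correct numerically. You could therefore choose the wrong pair, or abandon a workable project.

I would replace the single reporter with separate ones carrying about 400–650 bp each, and assay all 24 hairpins against their matching fragments, each with its own controls. Plot knockdown against distance from GFP, and retest distant sites closer in if they look weaker. Only then apply the 75% threshold and take the best two to native-transcript testing.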